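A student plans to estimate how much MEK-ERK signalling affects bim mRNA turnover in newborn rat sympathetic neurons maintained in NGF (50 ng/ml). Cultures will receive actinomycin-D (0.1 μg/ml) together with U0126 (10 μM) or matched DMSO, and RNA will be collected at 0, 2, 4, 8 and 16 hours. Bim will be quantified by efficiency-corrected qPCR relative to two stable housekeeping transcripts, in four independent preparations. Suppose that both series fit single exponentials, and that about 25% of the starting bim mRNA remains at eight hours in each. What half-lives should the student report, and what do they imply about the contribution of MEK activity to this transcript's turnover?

A fall to 25% in eight hours is two halvings, giving a half-life of about four hours in each series. If that result were wrong despite stable references and good fits, the likeliest hidden step would be the transcription block. At 0.1 μg/ml, actinomycin-D inhibits polymerase I more completely than polymerase II, so some bim synthesis could persist. However, residual synthesis would bend the curves towards a plateau. Single exponentials continuing to about 6% at 16 hours leave room for only a few percent of the original synthesis, too little to alter the half-lives much.

Actinomycin-D might also mask the action of U0126. Direct interference is implausible, since one binds DNA while the other inhibits existing MEK protein, lowering ERK activity well before the two-hour sample. Phosphorylation-dependent changes in existing RNA-binding proteins could therefore still occur. An effect requiring transcription of a new stability factor would be missed, but nothing here points to one, and that possibility limits the scope of the conclusion without invalidating the measurement.

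The student should report a half-life of about four hours for both DMSO and U0126, corresponding to a decay constant of about 0.17 per hour, with confidence intervals from the four preparations. MEK activity makes no detectable contribution to bim mRNA turnover in NGF-maintained neurons under these conditions. Any rise in bim mRNA with U0126 alone would more likely reflect increased production than slower decay.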